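A psychologist would naturally assume that choosing the lower-valued of two options means exploring. After the rewards are swapped, however, that option is usually the old favourite. People with stronger habits keep choosing it, and score as keener explorers.

Neuroscientists estimate how strongly activity propagates by imaging a fixed set of neurons in slow frames. The estimate falls when few neurons are recorded, so better-sampled animals seem to propagate activity more strongly.

Both scores respond to something besides their target.

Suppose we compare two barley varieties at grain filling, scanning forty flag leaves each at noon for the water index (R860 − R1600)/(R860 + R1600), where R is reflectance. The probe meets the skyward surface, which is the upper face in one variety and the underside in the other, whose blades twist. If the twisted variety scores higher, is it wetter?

These groups also differ in a second input to the score, which can create a ranking by itself.

| Score | Intended property | Extra input |
|---|---|---|
| Lower-value choices | Exploration | Habit |
| Propagation estimate | Spread of activity | Neuron count |
| Leaf index | Water | Face scanned |

The twisted variety could therefore be credited with water it doesn't have. In durum wheat flag leaves, the underside reflects more at 860 nm and less at 1600 nm, probably through structure or composition. It looks wetter, although the strong water bands favour the upper face.

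For barley this is only a suspicion. Scan both faces of the same leaves, test for face, variety and their interaction, and compare varieties face for face. Also try water thickness fitted with the PROSPECT leaf model, which has no detectable face bias in durum.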